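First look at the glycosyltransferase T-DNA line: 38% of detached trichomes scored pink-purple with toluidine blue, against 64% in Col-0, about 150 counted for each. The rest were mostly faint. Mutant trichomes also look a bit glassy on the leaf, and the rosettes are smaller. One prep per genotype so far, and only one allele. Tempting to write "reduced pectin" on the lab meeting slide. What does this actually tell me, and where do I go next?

So far, this tells me that one mutant prep stained less strongly than one Col-0 prep. The gap is larger than counting error, but the 150 trichomes are subsamples, so I have n = 1 per genotype. My slide can say "Fewer trichomes stain pink-purple in the mutant (38% versus 64%; one prep, one allele)", with altered pectin as a hypothesis.

With a third of Col-0 also failing to score, I'd suspect incomplete staining first. Unfixed trichomes released by gentle stirring can need about an hour to colour, whereas vortexed ones take about five minutes, probably because damage lets dye in. A short stain could therefore be scoring damage or permeability.

Toluidine blue reports accessible negative charge, so faint staining could also mean less pectin or more methylesterification. Prep variation is another contender, as any EGTA or EDTA used for detachment can extract pectin, though I'd try a longer stain before blaming that. The glassiness is encouraging because it is independent of staining and often reflects reduced papillae, but it isn't specific to pectin. Smaller rosettes could mean I compared different developmental stages.

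First I'll stain both genotypes for 5, 30, 60 and 120 minutes, with vortexed trichomes as a dye control, and adopt a time at which both have levelled off. If the mutant catches up, the gap was about uptake. Then I'll repeat with at least three independent preps per genotype, grown together and taken from stage-matched leaves. I'll keep agitation method, speed and duration identical, stain in closed tubes with the same batch and strength of dye throughout (0.01% final), and score coded images, keeping faint trichomes in the total and treating each prep as one replicate. Meanwhile, I'll confirm homozygosity, check the transcript by RT-PCR and order a second allele now, since that is the slow step. If none exists, I'll need complementation, with cosegregation in a backcross as interim evidence.

If the difference holds, the most useful cheap test is 0.02% ruthenium red, which seems insensitive to the release method, with and without de-esterification in 0.1 M sodium carbonate for about 30 minutes. If pretreatment closes the gap, methylesterification becomes the better explanation, and LM19 and LM20 labelling can follow it up. Sections would remove the penetration problem. A persistent gap would justify monosaccharide analysis of isolated trichomes, where lower galacturonic acid per mg of wall is the evidence I need for "reduced pectin".

If the staining difference vanishes, the glassiness is still worth pursuing. I'll check papillae by DIC or SEM, and birefringence between crossed polarisers for a cellulose defect.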